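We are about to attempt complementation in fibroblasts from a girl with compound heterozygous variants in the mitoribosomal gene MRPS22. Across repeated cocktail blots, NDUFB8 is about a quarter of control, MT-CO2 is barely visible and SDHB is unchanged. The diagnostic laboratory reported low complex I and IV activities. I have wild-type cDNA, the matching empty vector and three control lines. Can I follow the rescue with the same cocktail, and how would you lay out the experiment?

Yes, the cocktail suits this job. It can mislead in mitoribosomal disease when MT-CO2 stays at control levels despite deficient complex IV, leaving a band that shows neither the defect nor its correction. Her MT-CO2 is barely visible, in agreement with the enzyme result. It is already reporting the defect, so you need no substitute marker.

1. Split her cells and each control line into two cultures at similar passage. Transduce one with wild-type MRPS22 and the other with empty vector.
2. Select and grow all cultures alike, allowing time for new complexes to accumulate. Confirm that the cDNA is expressed by blotting for MRPS22.
3. Harvest at similar confluence and load equal protein, keeping both vector conditions on one gel. Follow the supplier's advice on sample heating, since boiling can aggregate hydrophobic subunits.
4. Probe with your usual cocktail. Measure NDUFB8 and MT-CO2 within the linear range and normalize to total protein. SDHB should stay roughly constant because complex II has no mtDNA-encoded subunits.
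5. For each marker, divide her cDNA value by the mean of the cDNA-treated controls. Then divide her empty-vector value by the mean of the empty-vector controls. This separates the effect of the gene from that of transduction.
6. Repeat with independent transductions. Conclude that there is rescue if the ratios consistently move toward one with the cDNA and remain low with empty vector. Recovery need not be complete.
7. Confirm functional improvement by measuring oxygen consumption, including an uncoupled step. Maximal respiration and spare capacity may respond more clearly than the basal rate.

If both bands rise only with the cDNA, you have good evidence that the MRPS22 defect causes the combined deficiency in her fibroblasts. You would need pulse labeling only if you also wanted to state that mitochondrial translation itself had been restored.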